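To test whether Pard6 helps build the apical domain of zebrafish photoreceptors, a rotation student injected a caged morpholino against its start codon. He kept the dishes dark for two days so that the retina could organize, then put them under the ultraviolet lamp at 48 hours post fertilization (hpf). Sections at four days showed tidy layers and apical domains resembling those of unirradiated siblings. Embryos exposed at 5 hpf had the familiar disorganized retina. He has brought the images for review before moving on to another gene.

He should repeat the experiment with irradiation at about 30 hpf before abandoning this gene. Photoreceptors start differentiating around 52 hpf, so his exposure left only four hours for the morpholino to bind and for existing Pard6 to disappear. Polarity proteins in these cells can need close to a day, and moving to 42 hpf would probably still be too late. His 5 hpf control shows that the reagent and lamp work, but it cannot show that the later group lost its protein in time.

Exposing embryos before the layers have formed will feel wrong. However, layering is largely spared at 30 hpf, probably because the remaining protein lasts long enough to support it.

The best time for his target is uncertain, so he should include groups at 24, 36 and 42 hpf and keep the latest with a clear phenotype and sound layers. Each needs unirradiated siblings and a Pard6 stain at 52 hpf. He should also report cell counts beside apical measurements, because the earlier exposure may cost half or more of the rods.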